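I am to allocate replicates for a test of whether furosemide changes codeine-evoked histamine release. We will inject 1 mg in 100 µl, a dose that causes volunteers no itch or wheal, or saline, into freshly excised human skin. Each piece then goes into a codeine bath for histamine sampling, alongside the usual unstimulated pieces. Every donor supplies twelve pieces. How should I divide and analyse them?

Most people would worry about variation between donors, but each supplies enough skin for every treatment, so pairing handles that.

What catches my eye is a pretreatment described by the symptoms it lacks. Sensation and swelling take more than vasodilation, so they can miss it. In a living forearm, saline can give about 3 cm² of flare and this dose twice that. Reports conflict, so with volunteers I would check by imaging the injection alone, particularly as extra blood flow could carry histamine away.

That complication needs a circulation, however, and excised skin has none. I need reserve no pieces for perfusion scans. I will assign three per donor to each of drug and saline, stimulated and unstimulated, average the triplicates, and compare net release with donors as the replicates.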